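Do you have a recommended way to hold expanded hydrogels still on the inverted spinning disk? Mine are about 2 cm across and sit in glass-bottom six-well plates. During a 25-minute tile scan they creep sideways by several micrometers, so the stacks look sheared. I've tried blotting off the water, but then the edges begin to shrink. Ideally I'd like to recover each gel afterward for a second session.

Coat the glass with poly-L-lysine. Cover it with a 0.1% solution for 20 minutes, rinse three times with water and let it dry. Wick the water off the gel's underside, set it down sample side first, and leave it for five minutes without sliding it.

Then add a few drops of water on top, put wet tissue in a neighboring well and keep the lid on to prevent shrinkage. Lowering the stage acceleration also helps.

To recover the gel, flood the well and ease a soft brush underneath. If it clings, PBS will shrink and loosen it, and you can re-expand it and remeasure the expansion factor later. For fragile gels, skip the coating and use a rim of 2% low-melting agarose made in water, which you can cut away afterward.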